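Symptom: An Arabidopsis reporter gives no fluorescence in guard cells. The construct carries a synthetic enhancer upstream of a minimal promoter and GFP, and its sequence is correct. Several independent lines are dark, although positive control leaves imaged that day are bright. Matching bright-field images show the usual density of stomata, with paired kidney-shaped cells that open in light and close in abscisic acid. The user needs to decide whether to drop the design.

The bright-field images show working stomata in the same tissue that lacks fluorescence. Guard cells can be recognised directly by their shape and behaviour, so the assay has confirmed both their presence and their identity.

Diagnosis: The enhancer has no detectable guard cell activity under these conditions. That reading would be premature for a cell type recognisable only through the reporter, because plants that lacked or had respecified those cells would look equally dark. Such lines need an independent cell marker, and remain inconclusive if that is also absent. These leaves need no additional marker.

Action: Overlay the fluorescence and bright-field images, and score the guard cells against a nontransgenic leaf as usual. Record the number of lines and plants examined, the leaf age and the growth conditions. State that GFP was undetectable in morphologically normal, responsive guard cells.

Outcome: Drop the design if you need expression at this stage and under these conditions. List it as inactive, and retain it in the total when calculating the fraction of designs that worked.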